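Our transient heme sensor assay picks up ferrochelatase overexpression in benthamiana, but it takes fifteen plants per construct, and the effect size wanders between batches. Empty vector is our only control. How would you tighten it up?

The biggest gain will probably come from making every comparison within a leaf, since plant and leaf age account for much of the variation in transient expression.

1. Infiltrate control and ferrochelatase on opposite sides of the midrib, alternating sides, in two matched leaves of plants four to five weeks old.
2. Replace empty vector as the main comparator with catalytically inactive ferrochelatase, mutated at the conserved active-site histidine, to match protein load and targeting. An unrelated, nonfluorescent plastid protein is a reasonable stopgap.
3. Repeat the pair with a nonbinding sensor, which reveals ratio changes caused by pH, stress or chlorophyll.
4. Use fresh cultures at fixed densities, say OD600 0.2 each for sensor and effector and 0.1 for p19, with 150 µM acetosyringone. Read on day three at the same hour and settings.
5. Include 0.5 mM succinylacetone, infiltrated a day before reading, to track sensor responsiveness in each batch.
6. Measure about five fields per patch, blinded, and average to one log ratio difference per plant. Run three batches and include batch in the analysis.

Pilot this with six plants, which gives about 80% power if the effect is 1.5 times the standard deviation of the paired differences.

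Freeze a disc from every patch, so that an immunoblot can show whether any remaining drift follows ferrochelatase abundance. If it does, put sensor and enzyme on one T-DNA. If sensor expression varies more, a stable sensor line is the better investment.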